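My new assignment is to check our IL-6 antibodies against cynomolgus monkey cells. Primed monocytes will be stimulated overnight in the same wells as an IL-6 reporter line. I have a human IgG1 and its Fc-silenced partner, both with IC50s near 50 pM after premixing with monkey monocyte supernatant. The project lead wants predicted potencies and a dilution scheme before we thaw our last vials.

My first instinct is to write 50 pM for the silenced antibody and something lower for wild type, since it can attach to CD64 on the monocytes. That could make both predictions tenfold too low. Premixing gave the antibodies a head start. Now they must catch fresh IL-6 beside the reporters all night, which appears to be harder. Anchoring seems to make up that loss without beating the premixed value.

I will therefore predict about 50 pM for wild type and about 500 pM for the silenced partner, allowing 250-1,000 pM. Starting a hundredfold above the upper estimate means 100 nM, with twelve threefold dilutions.

I will confirm that these monocytes express CD64 and bind our IgG1, find the signal peak without antibody, and add antibody with the stimulus. After fitting complete four-parameter curves, I will divide each IC50 by its own premixed value.

Support for these numbers comes only from IL-23 and one human cell line. I will label them provisional and spend one vial on a pilot before committing the rest.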